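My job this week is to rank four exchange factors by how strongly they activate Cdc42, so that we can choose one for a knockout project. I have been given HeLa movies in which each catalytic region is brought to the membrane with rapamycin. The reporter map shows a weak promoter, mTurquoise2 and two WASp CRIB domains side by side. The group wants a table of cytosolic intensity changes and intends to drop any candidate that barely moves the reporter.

Before ranking anything, I need to open the frames taken before rapamycin. This CRIB arrangement can put the reporter on the plasma membrane at rest despite the weak promoter. If that narrows its range, we could discard a real activator. The warning rests on qualitative observation of one construct, so I will compare ours with free mTurquoise2.

If there is a strong resting rim, I will withhold the ranking and rebuild the reporter. One CRIB on dimericTomato, or two separated by the fluorescent protein, should partly relieve the problem while outperforming a single domain. I will inspect both at rest, then validate them at low expression with five minutes of ITSN1 recruitment.

With the better reporter, I will repeat all four candidates at comparable expression and recruitment levels. Each cell's score will be 100 × (1 − after/before), from background-subtracted cytosol. Even the dimer loses only about 30% with ITSN1, so modest scores can matter. I will count a response only if the membrane-to-cytosol ratio also rises and a membrane marker excludes a shape change.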